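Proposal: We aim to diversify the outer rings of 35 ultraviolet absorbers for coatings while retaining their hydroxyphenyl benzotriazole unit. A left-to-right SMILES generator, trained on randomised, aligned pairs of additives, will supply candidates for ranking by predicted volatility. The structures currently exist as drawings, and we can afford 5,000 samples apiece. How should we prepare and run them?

Review: Turning a drawing into a line of text forces a choice about what comes first. A model raised on pairs with common openings probably conserves that portion and takes liberties with the rest.

A default export may lead with an outer substituent, leaving your absorbing unit to be rewritten and much of the budget wasted. For additives this remains a suspicion, borrowed from limited experience with ligands.

I would specify that each string begins with the shared core. Generate many random atom orders, and keep one per absorber that starts within the hydroxyphenyl benzotriazole and completes it soonest. Inspect the actual order, because a string rooted there can wander off early. Sample at temperature 1.2, first comparing a few absorbers against default exports at your full budget. Adopt the ordering if it delivers more intact cores with more varied rings around them.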